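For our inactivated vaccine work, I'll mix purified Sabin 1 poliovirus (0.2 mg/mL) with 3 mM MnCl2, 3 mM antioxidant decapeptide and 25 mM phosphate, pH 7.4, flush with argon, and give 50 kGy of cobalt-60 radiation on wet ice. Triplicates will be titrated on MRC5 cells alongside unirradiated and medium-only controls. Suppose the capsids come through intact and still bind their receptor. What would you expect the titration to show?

The titration responds to cell death from replicating virus, so I need to know whether any genomes remain functional. Receptor binding alone won't produce spreading infection.

Could the protectant save the RNA along with the capsid? Manganese-peptide mixtures mainly limit protein oxidation, while RNA remains vulnerable to direct ionisation and nearby radicals. One break in this single strand of about 7,500 bases is normally lethal. I estimate roughly 10^13 particles per mL, of which perhaps 10^10 to 10^11 are infectious. At a rough 3 to 4 kGy per tenfold loss, 50 kGy removes about 12 to 17 logs. That should put infectivity below detection, although the margin isn't enough to assume that a whole batch is free of survivors.

What would I see with no live virus at all? A tenfold dilution still contains 300 µM manganese, which could injure MRC5 cells over several days, and a heavy particle load might add some toxicity. The medium-only control wouldn't reveal that. Such damage could mimic or obscure infection in the first wells, but it should disappear within a dilution or two and would not propagate on passage. A virus-free irradiated mixture would help identify it.

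I expect no detectable infectious virus in the irradiated triplicates, a high titre in the unirradiated control and healthy medium-only cells. Intact, receptor-binding capsids with ruined genomes are the intended product. I'd report the result as below the detection limit set by the lowest non-toxic dilution, and confirm inactivation by blind passage of a larger, dialysed sample before handling the material as non-infectious.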